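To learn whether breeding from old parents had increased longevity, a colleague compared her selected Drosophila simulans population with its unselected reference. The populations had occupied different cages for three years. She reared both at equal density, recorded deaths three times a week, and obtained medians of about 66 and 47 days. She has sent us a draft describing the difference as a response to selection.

Test both populations for Nora virus by RT-qPCR before interpreting the curves. Use adults at least three weeks old, with a positive control and a host reference gene. Separate cages can sustain separate infections, which equal rearing density does nothing to correct.

This feces-borne virus is common and easily overlooked in D. melanogaster stocks, where an infected control can lend even an isogenic line a false advantage of around 30–60%. A reference living 45–60 days may therefore be sick. Support for that effect size is limited, and it may not transfer to simulans, so she needs a direct check.

If either population is positive, she should immerse plenty of embryos from both in 3% bleach for three minutes and rinse them twice, for a minute each, in distilled water. Bacteria should come back from fresh food or cultures, never from untested droppings or cage food. After at least two generations, she should retest and run three independent cohorts. Because infection can return, she must handle clean cages separately and test old flies in every cohort.

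If the reference catches up, a removable agent is implicated, though not necessarily Nora, and the draft's conclusion loses its support.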